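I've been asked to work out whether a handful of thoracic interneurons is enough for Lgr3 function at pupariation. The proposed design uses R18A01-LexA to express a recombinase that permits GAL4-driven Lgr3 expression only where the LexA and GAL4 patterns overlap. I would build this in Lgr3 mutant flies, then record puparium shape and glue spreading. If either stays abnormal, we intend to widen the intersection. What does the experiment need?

The LexA half is my main concern. R18A01 is taken from Lgr3's own enhancer, and R18A01-LexA at attP40 disrupts glue spreading even in animals with normal Lgr3 and no effector. Shape is spared. An intersection containing it restores mutant shape without restoring the behavior, so I could spend months searching for extra neurons when the construct itself is masking rescue.

Swapping activators won't solve this, because R18A01-GAL4 at attP2 also interferes, though less strongly. Nor can I count on another landing site. Whether the extra DNA suffices or an expressed activator is needed remains unresolved, but my plan is the same either way.

1. I'll outcross each driver separately, with Lgr3 intact and no effector, to get carriers and driver-free siblings. That adds one genotype per driver.

2. I'll film both groups through pupariation and record the fraction that spread glue, then measure shape as a separate outcome. A defect confined to carriers reveals interference, though finding it doesn't remove it.

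3. I'll build the behavioral rescue with R48H10-GAL4 and UAS-Lgr3, with no R18A01 construct anywhere in the animal. This unrelated enhancer shares six thoracic Lgr3-positive neurons with R18A01 and fully rescues both phenotypes. Mutants carrying each component alone will be my baselines.

4. I'll also knock down Lgr3 with R48H10-GAL4, which elongates puparia and abolishes glue spreading, to show the requirement in that pattern.

5. I'll image the expression overlap in separate animals. R48H10 labels other cells too, so my assignment of the behavior to the six neurons will rest partly on anatomy.

If a narrower driver later rescues poorly despite being harmless alone, then coverage, dose and timing will deserve attention. For now, I'm dropping R18A01-LexA from the behavioral crosses and starting with R48H10-GAL4.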